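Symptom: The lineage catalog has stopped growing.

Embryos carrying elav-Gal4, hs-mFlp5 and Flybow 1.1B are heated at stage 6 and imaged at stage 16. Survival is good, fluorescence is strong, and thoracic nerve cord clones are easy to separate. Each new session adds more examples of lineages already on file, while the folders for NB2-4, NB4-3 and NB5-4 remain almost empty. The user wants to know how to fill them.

Remedy: Keep one cohort shocked at stages 5–8, and add a separate cohort shocked only at stage 11, about 6–7 hours after laying at 25°C. Recombination apparently occurs in delaminated neuroblasts, and these three delaminate late, so more stage 6 embryos will help little. Continue taking early lineages from the early cohort, expecting first-born neurons to be absent from many clones because switching often follows the first division. This timing is inferred, so track yields by cohort and move the shock toward the delamination time of any lineage that remains scarce.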